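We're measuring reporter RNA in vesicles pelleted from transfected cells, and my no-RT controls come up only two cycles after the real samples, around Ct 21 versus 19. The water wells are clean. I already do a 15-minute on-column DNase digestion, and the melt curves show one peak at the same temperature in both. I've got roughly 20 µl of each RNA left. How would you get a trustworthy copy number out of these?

This is almost certainly leftover transfection plasmid, which pellets with vesicles and often survives on-column DNase. A two-cycle gap means DNA contributes about a quarter of your signal, so I'd digest again in solution.

Take 10 µl of each RNA and keep the rest frozen. Digest in 50 µl with 2 units of TURBO DNase for 30 minutes at 37 °C, then add 2 more units for another 30 minutes. Clean up on a small column and elute in 15 µl. An unrelated RNA spiked in beforehand lets you correct for losses.

Rerun with and without RT, aiming for a gap of at least five cycles (about 3% DNA). Quantify against a dilution series of DNase-treated, in vitro transcribed reporter RNA taken through the same RT, since plasmid standards ignore RT efficiency.

If the gap stays small, cut within the amplicon with a restriction enzyme and repeat the DNase. Failing that, subtract no-RT copies from total copies and report the result as an estimate. If both Cts rise together, there may be little reporter RNA.

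Next prep, change the medium after transfection and treat intact vesicles with Benzonase before lysis. Include a cell-free transfection mix control, because complexes can shield plasmid.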